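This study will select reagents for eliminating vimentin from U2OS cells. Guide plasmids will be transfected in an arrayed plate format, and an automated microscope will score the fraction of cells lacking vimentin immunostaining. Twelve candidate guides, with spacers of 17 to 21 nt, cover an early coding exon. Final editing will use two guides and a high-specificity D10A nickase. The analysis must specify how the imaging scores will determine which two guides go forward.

The conventional analysis would rank single guides with the nuclease and combine the leaders. That loses useful candidates, because a guide that gives little knockout with a high-specificity nuclease can perform well with the matching D10A nickase and a partner. A weak 21-nt guide can even belong to the best pair. We will therefore rank pairs directly. This recovers such combinations, although it has not been benchmarked against the conventional selection.

1. We will replace any guide that is not expressed or lacks its target or PAM in these cells.
2. We will score single guides with the nuclease to identify strong partners and record baselines. Neither a low score nor spacer length will exclude a candidate.
3. We will list pairs on opposite strands, with outward-facing PAMs and spacings up to about 100 bp. Each weak guide will receive a strong partner wherever possible, since rescue cannot be assumed for two weak guides.
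4. We will test pairs with eSpCas9(1.1)-D10A. Pairs containing a 17-nt guide will use Sniper-Cas9-D10A, which tolerates that length better but is less specific with full-length guides.
5. Plates will include each weak guide with nuclease, each guide alone with nickase, a non-targeting control and a known working pair with its own readout. Total DNA per well will be constant.
6. A pair will count as rescued if its vimentin-negative fraction clearly exceeds the weak guide's nuclease result and both single nicks. This comparison demonstrates rescue without explaining it.
7. If a pair fails, we will try another partner, Sniper-Cas9-D10A or ordinary D10A before redesigning. If the working pair fails too, we will repair the assay first.

All successful pairs will enter one ranking, and the pair giving the greatest vimentin loss will go forward with the nickase used to test it.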